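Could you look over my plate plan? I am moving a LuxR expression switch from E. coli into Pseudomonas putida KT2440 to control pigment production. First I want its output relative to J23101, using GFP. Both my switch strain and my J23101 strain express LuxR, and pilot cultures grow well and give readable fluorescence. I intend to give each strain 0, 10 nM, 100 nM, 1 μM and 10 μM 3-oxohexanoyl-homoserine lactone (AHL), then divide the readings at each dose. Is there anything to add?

Change the denominator so that every dose is compared with J23101 cells that received no AHL. In E. coli, LuxR plus AHL can repress J23101, modestly at lower doses and severalfold at very high ones. Your planned division would count any such loss as extra output from the switch. The evidence is thin even in E. coli, and I cannot say whether it extends to P. putida, so build in a check.

1. Make the two reporter constructs alike in backbone, GFP, ribosome binding site and promoter–reporter junction. Keep LuxR at the same location in both to match its burden.
2. Titrate the switch strain as planned, and give the reference an equal amount of solvent. If you later make the cells produce AHL, use a reference lacking LuxR and assess the cassette's burden separately.
3. Set aside diagnostic wells of J23101 with neither component, LuxR alone, AHL alone and both. Treat a PlacIQ reporter likewise, after confirming that it gives a usable signal in your host.
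4. Follow fluorescence F and optical density OD, subtract their backgrounds, and average S = (dF/dt)/OD across exponential growth.
5. Divide the switch's S at every dose by the solvent reference's S. These are your Relative Promoter Units. State that the reference contained LuxR and no AHL.
6. For J23101 with LuxR, estimate repression as r = 1 − S(with AHL)/S(without AHL). If the loss requires both components and PlacIQ holds steady, it is specific. If PlacIQ falls too, suspect a general effect on expression. Healthy growth excludes neither repression nor burden.
7. Look at what drives luxR and any other circuit genes. If it is J23101, J23102 or J23104, put that promoter through the same check, since induction could be turning it down.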